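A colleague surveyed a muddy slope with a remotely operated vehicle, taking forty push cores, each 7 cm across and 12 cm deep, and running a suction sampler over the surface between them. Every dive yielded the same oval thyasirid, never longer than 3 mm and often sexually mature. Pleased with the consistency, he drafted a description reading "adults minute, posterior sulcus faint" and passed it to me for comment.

The dives may agree simply because they used the same tools. Surface suction reaches only shallow animals, and forty of these cores cover about 0.15 square metres. With no large specimen found, the 95% upper density limit is roughly 3 divided by that area, or 20 per square metre. Clumping loosens even that bound, and it tells us nothing below 12 cm. Mature clams can also keep growing, so the faint sulcus might deepen later.

My main request is that he examine nearby dredge or trawl material that bit deeply and retained a large load of mud. He should include bigger, more angular thyasirids whatever their labels say, and test their identity using the larval shell or DNA. He should also graph shell proportions against length to see whether they have levelled off.

If such hauls show the same ceiling, his wording is well supported. If none exist, he should give the observed maximum and ripe size separately and leave full-grown size and shape open. Larger adults are only a possibility, suggested by a few field observations.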